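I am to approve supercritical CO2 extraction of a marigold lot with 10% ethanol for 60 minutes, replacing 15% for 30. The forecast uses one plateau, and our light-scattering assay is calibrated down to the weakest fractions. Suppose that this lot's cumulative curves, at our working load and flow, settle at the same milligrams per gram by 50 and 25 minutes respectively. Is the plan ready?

Detector nonlinearity is the obvious worry, but the calibration covers it. More interesting is the single plateau, since a model denied a term it needs will distort the terms it has. Treating all of a refolding protein's returning fluorescence as folding understates the slow rate, probably because some comes from late maturation.

Here the danger would be a lower ceiling disguised as a slower rate, so that I overvalued extra time. Labs report both low ceilings and near catch-up, which is why the weaker condition's own curve must decide.

Ours would reach the same absolute yield, for this very lot, ten minutes before we stop. Convergence is exactly when sharing a plateau is justified. I'll approve the 60-minute method as written.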